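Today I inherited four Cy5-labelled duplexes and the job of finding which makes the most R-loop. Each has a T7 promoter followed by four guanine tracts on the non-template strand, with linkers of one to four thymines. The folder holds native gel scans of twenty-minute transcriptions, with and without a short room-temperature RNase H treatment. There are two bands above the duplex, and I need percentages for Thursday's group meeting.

Most people would start by calling whatever RNase H removes the R-loop. But my displaced strands can form G-quadruplexes, and shorter linkers tend to make the faster R-loop band harder to digest. I would lose a different amount from each construct and might even reverse the ranking.

So I will work from the untreated lanes, adding both shifted bands, dividing by the whole lane's directly excited Cy5 signal and multiplying by 100. My table will also list each species at twenty minutes.

That leaves identity to settle. I need a reaction with ITP and GMP replacing GTP, which should abolish both shifts, and another with 7-deaza-GTP and GMP, which should abolish just the upper one. I also need untranscribed DNA slowly annealed in KCl and PEG-200 to show where quadruplex alone runs. Anything matching that marker or persisting with ITP stays out pending a test for labelled RNA.

Not every lab sees this protection. I'll follow digestion over time at 25 and 37 °C, alongside the marker, and report survival separately.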